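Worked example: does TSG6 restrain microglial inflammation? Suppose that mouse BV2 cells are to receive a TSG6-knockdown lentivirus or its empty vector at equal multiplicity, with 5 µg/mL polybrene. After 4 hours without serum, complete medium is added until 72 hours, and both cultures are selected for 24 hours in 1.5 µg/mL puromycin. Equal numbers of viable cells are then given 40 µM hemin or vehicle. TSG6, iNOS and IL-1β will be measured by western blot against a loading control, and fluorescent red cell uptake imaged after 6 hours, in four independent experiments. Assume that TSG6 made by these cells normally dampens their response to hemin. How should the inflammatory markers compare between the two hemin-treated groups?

If the cells' own TSG6 dampens their response to hemin, reducing it should release that brake, provided the cultures are otherwise comparable.

One concern is that lentiviral exposure itself can activate microglia and shift TSG6, which is an inflammation-inducible gene. However, both cultures receive the same viral dose, polybrene, serum withdrawal and selection, and about four days pass before hemin is added. To change the answer, that stress would have to differ substantially between the vectors or persist strongly enough to saturate the markers. Neither is likely, and your vehicle groups would show whether there is still room for induction.

Another is that 24 hours of puromycin may leave some untransduced cells, whose secreted TSG6 could partly restrain their neighbors. That would shrink the difference without reversing it. Erasing it would require TSG6 to remain near control levels, which your TSG6 blot should reveal. Plating equal numbers of viable cells also compensates for unequal losses during selection.

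You should therefore expect higher iNOS and IL-1β, relative to the loading control, in hemin-treated knockdown cells than in hemin-treated empty-vector cells, together with lower TSG6. Both groups should show more inflammation than their vehicle controls, with the larger rise after knockdown. The IL-1β band in lysates will be mainly the precursor, at about 31 kDa, so it reports expression rather than secretion. The size of the gap will depend on how complete the knockdown is.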